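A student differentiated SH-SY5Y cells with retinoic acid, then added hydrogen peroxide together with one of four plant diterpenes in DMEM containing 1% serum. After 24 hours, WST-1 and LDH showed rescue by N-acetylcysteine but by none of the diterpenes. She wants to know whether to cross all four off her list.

**How can such results arise?**
The compounds may be inactive, or low-serum DMEM may be hiding their protection.

**Doesn't N-acetylcysteine settle it?**
No. It rescues cells even in medium that conceals carnosic acid's benefit.

**What should she do?**
She should move cells into serum-free Neurobasal-A with 0.4% antioxidant-free B27 one day before treatment, then add compounds and peroxide together. Protection can emerge without pretreatment. The evidence is limited to one responsive compound, so she should check by running DMEM alongside at matched injury, with 5 µM carnosic acid in both.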